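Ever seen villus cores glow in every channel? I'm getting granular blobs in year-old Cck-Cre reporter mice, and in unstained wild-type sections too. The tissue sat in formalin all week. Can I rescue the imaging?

That sounds like lipofuscin-type pigment in lamina propria macrophages, which is common in older mice, and you can usually rescue it. The unstained wild-type sections establish that it's autofluorescence. A week in formalin adds diffuse haze and makes red cells glow, but those look like smooth discs within vessels.

Try TrueBlack, diluted to 1X in 70% ethanol, for 30 seconds after immunostaining. Rinse in PBS and use an aqueous mountant, avoiding detergent because it strips the quencher. Sudan Black B, at 0.1% in 70% ethanol for 10 to 20 minutes, is cheaper but adds far-red background. Compare treated and untreated neighbouring sections first, including a wild-type pair.

The long fixation may also have dimmed your reporter. If so, recover it with anti-RFP or anti-GFP, as appropriate, and a far-red secondary, adding citrate retrieval if staining is weak. Real CCK cells sit in the epithelium and are often flask-shaped, so an E-cadherin counterstain helps, although labelled nerve fibres can run through the cores.

If blobs persist, use spectral unmixing or image an empty channel and mask whatever appears in both. Chromogenic staining with DAB avoids fluorescence altogether. Next time, fix in 4% PFA for two to four hours in the cold, and still plan on quenching at this age.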